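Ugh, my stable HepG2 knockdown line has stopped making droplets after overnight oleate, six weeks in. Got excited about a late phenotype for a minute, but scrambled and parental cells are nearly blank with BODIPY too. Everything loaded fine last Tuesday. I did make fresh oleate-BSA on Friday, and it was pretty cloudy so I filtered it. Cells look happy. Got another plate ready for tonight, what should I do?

My bet is Friday's oleate-BSA. A good complex is clear, so the cloudiness probably meant unbound oleate, which the filter then removed. Blank parental and scrambled cells fit that nicely.

Remake it for tonight. Dissolve sodium oleate at 100 mM in water at about 70°C until completely clear. Warm 10% fatty acid-free BSA in PBS to 37°C, then add 0.5 mL of the hot oleate dropwise to 9.5 mL while stirring. Keep it at 37°C for 30 to 60 minutes, and don't overheat the BSA, as that also clouds it. This gives 5 mM oleate at roughly 3:1. Filter only once it's clear, and use it at your usual dose, or 200 to 400 µM.

Include parental wells with BSA alone, Friday's batch, the new batch and any of Tuesday's that remains. If only Friday's oleate fails, you have your answer. If the new prep won't clear, try a fresh bottle of oleate or borrow some ready-made complex.

Check under phase contrast tomorrow before staining. Refractile droplets without BODIPY signal point to the stain, so make a fresh dilution at 1 to 2 µM, skip detergents and alcohol fixation, and check the microscope settings. Once a batch works, freeze single-use aliquots at -20°C.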